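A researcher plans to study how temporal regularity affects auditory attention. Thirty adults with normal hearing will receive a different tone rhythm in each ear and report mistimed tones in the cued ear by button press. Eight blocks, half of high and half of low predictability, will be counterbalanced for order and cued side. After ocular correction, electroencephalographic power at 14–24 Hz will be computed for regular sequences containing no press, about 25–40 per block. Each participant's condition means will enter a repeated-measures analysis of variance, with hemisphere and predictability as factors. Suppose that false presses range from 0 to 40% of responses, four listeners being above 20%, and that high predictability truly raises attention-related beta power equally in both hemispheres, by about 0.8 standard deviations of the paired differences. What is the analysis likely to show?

With two levels of predictability, the main effect is equivalent to a paired t test on power averaged across hemispheres. An effect of 0.8 standard deviations in 30 listeners gives an expected t of about 4.4, or F(1,29) near 19, and roughly 99% power. Each condition contributes about 100–160 sequences per listener, enough for stable means.

The four listeners with many false presses might have been guessing or following the wrong ear. Even if they showed no effect and the stated size applied only to the others, the group effect would fall to roughly 0.67, leaving power above 90%. They would need substantial reversed effects to overturn the result.

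Movement also alters beta power, but sequences containing presses are excluded. Residual preparation or rebound would have to differ systematically between conditions and rival the true effect, and nothing given suggests that it does.

The analysis should therefore show a significant main effect of predictability, with higher 14–24 Hz power in the highly predictable blocks, probably at p below 0.001. Because the increase is equal in both hemispheres, no hemisphere-by-predictability interaction is expected beyond the usual 5% chance. Omitting the four listeners should leave that conclusion unchanged.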